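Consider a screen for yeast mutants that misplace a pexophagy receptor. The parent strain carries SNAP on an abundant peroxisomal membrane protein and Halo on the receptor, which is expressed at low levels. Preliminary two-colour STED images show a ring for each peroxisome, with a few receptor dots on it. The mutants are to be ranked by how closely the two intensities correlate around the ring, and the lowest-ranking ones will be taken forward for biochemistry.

Change the labelling before ranking anything. With few molecules tagged and few photons per STED spot, the receptor's dots show its location but give a profile governed largely by chance. This lowers correlation, so mutants with less receptor would appear to misplace it.

Give the membrane protein Halo, which generally labels more densely than SNAP, and image it by STED. Record the receptor confocally as a GFP fusion. Correlate both intensities along the STED contour, accepting confocal resolution. This choice rests on observed signal quality, so pilot the dimmest mutant first.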